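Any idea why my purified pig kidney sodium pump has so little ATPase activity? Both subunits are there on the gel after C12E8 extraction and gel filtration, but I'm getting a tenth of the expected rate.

Most likely you've stripped away lipids the pump needs. It depends on phosphatidylserine and cholesterol for stability, and gel filtration in C12E8 can remove them while leaving both subunits intact. Try running the column in 0.1 mg/mL C12E8 with 0.05 mg/mL SOPS, 0.01 mg/mL cholesterol and 10 to 20% glycerol. Adding lipid to your current sample may help, but the loss is often irreversible.

The extraction itself could also be too harsh. Titrate down to the least C12E8 that solubilizes the pump, keep it cold, and assay the same day.

Otherwise, suspect the assay. Use 130 mM NaCl, 20 mM KCl, 3 mM MgCl2 and 3 mM vanadate-free ATP at pH 7.4, with and without 1 mM ouabain. The soluble pump dies quickly at 37 °C, so include lipid and measure over the first minute or two.

To tell these apart, compare ouabain-sensitive activity per amount of alpha subunit in the membranes, extract and column peak. A drop after the column points to delipidation, and a drop in the extract to excess detergent. Low activity throughout implicates the assay or tissue, provided you've permeabilized any sealed vesicles.

If you don't need soluble enzyme, fall back on the Jørgensen prep, in which mild SDS treatment with ATP removes contaminants and leaves highly active pump in its own membrane.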